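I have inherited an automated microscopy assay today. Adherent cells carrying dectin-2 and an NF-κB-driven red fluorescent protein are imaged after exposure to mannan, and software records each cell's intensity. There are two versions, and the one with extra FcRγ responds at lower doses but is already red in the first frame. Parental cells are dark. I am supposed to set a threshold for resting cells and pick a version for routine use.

I could set the threshold from the first frame, but that assumes nothing has stimulated these cells. They have spent days covered in glycans and touching their neighbors. With more FcRγ, weak dectin-2 binding to those glycans could well show up.

First I'll image receptor-only and adaptor-only controls. Then I need competition: 25 mM mannose against 25 mM galactose and plain medium. Adding sugar on the microscope stage would tell me little, because the red protein already made will linger. I'll allow about 48 hours, followed by a 16-hour mock stimulation, and verify that an unrelated pathway still responds.

Selective dimming in mannose would justify writing "likely self-recognition." The precedent is slim, and I still won't know whether the glycans sit on the same cell, on neighbors or in serum.

Choosing a version is a separate question, since greater sensitivity can accompany less information. I'll bin intensities across a full titration, compute H(dose) + H(intensity) − H(dose, intensity), where H is Shannon entropy, and maximize over dose probabilities. After subsampling N cells and extrapolating to 1/N = 0, I'll favor the higher capacity.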